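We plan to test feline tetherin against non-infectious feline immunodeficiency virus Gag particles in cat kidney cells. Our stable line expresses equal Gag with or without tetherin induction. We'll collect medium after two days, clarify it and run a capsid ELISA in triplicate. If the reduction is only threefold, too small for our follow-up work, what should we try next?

Most people would first blame unequal Gag expression, but your line rules that out. I'd look at the fact that your assay lumps together several forms of one protein. When the form of interest becomes rare, the others can make up most of the measurement. Arginine-rich histone powder is a similar trap: it is weighed as H3, though related histones can supply most of its mass.

Soluble capsid could be supplying most of your induced signal, since tetherin probably retains only particles. You might abandon a system that restricts well.

Try fractionating before changing the cells. For HIV-1, much of the residual p24 can be non-pelletable, with 5–8-fold in medium corresponding to around 20–40-fold in pellets. That isn't seen everywhere, and for your particles it's only a suspicion. Centrifuge equal volumes for three hours at 23,000 g and assay input, pellet and supernatant, checking for losses. A smaller pelletable share after induction would confirm that threefold was a lower bound. In that case, judge the system by its pellet ratio.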